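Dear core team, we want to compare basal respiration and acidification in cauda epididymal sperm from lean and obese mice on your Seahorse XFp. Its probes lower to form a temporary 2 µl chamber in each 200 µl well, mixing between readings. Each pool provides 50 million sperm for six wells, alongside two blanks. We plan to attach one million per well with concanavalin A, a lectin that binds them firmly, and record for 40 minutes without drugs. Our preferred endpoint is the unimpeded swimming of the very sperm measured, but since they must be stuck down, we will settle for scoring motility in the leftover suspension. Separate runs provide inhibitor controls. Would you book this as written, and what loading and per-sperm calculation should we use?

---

Your inhibitor controls are covered, and two blanks are standard, so neither holds up the booking. Attachment deserves more thought. Tethered sperm beat under a different mechanical load, and lectin binding may alter their physiology, so the leftover suspension might not represent the cells measured.

Must they be stuck down, though? The instrument was designed around monolayers, where attachment keeps a limited number of cells beneath the probe during mixing. The sensors only require a known number in the chamber. A uniform suspension supplies that too, provided it is concentrated enough, and you have sperm to spare.

Eight million per well uses 48 million and gives 40,000 per microlitre. The chamber would then enclose about 80,000 freely swimming sperm. Taking a rough figure from general knowledge of 100 to 300 picomoles of oxygen per minute per million, that means 8 to 24 picomoles per minute. This is modest but plausibly measurable.

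Swimming out of the chamber should matter little, since it is nearly closed during readings and the concentration outside is the same. Settling should be limited by motility and repeated mixing. The risk that survives is crowding, because all eight million consume oxygen and acidify the well, and mixing may not restore starting conditions. I would therefore split the first plate between four and eight million per well, checking that rates clear the blanks and roughly double, and that oxygen and pH remain acceptable between readings.

For the calculation, divide each blank-corrected rate by the counted concentration multiplied by 2 µl, which gives 80,000 sperm at the higher loading. Dividing by the whole eight million would understate the rate a hundredfold. Convert acidification to proton efflux using your medium's buffering capacity before normalising it.

I am confident of the geometry and moderately confident of the signal. I would book it without concanavalin A, at eight million per well, dropping to four million if that first plate shows crowding. When the 40 minutes end, sample each well and score swimming in the very population you measured.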